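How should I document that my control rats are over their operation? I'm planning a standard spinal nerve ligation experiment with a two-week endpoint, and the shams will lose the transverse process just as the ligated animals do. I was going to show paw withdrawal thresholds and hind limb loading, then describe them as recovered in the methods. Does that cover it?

Grade how strongly the rats react to forces above threshold, in both shams and age-matched naive animals. Your two readouts miss the operated-side hyperalgesia that at least some young male Wistar shams have at two weeks. Reports vary by lab, which is why you need your own comparison.

Score blinded videos from before surgery and day 14, with scars hidden, and compare signed changes. Let naive retest variation define an important excess. Unless ligated rats score high and your confidence interval rules that excess out in shams, keep both control groups and leave "recovered" out of your methods.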